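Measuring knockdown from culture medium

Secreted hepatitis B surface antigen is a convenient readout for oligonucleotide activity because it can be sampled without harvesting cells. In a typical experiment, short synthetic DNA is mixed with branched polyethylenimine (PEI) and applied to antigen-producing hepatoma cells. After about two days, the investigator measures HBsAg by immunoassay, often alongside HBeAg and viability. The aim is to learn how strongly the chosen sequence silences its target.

The pairing of short DNA with branched PEI matters, because the complex has an activity that its ingredients lack. With unmodified DNA of 30-40 nucleotides, expect to lose half the HBsAg or slightly more without any targeting. Expect a dose-dependent loss at 20 nucleotides and none at 10. Viability and HBeAg can remain normal.

The proper reference is therefore a non-targeting complex of identical length, strandedness, backbone, dose and PEI-to-DNA mass ratio. Free polymer, naked oligonucleotide and plasmid complexes all miss the effect. Include the reference at every dose and calculate:

Specific knockdown = 1 − (targeting signal / reference signal)

The formula treats the two effects as multiplicative, so show both signals against untreated cells as well. Next, try a different carrier, verifying entry with fluorescent DNA. A sequence that degrades RNA should still work and should lower its transcript relative to the reference.

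These expectations rest mainly on one cell line and are untested for linear PEI, siRNA and modified backbones, so measure your own baseline. HBeAg also falls in some models, so establish its stability before normalizing to it.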